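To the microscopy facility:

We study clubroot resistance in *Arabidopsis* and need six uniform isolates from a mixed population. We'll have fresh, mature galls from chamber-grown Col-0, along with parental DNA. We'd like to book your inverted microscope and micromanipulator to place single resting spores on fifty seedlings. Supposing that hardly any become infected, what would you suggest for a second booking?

Thanks for the details. Your approach stakes each attempt on one propagule, so even perfect handling leaves a low chance of success. Adding more seems to sacrifice purity, but that depends on their origin. Those that multiplied together in a closed chamber may nearly all belong to one lineage.

In a gall, the chambers are host cells, each probably dominated by one genotype. Another session of spore picking would be likely to lose most of your seedlings' worth of effort again, while overlooking those ready-made packets.

We suggest picking whole cells. With canola, all the spores from one intact, washed cell usually yield a nearly pure isolate, and they infect much more dependably than a lone spore. We can only suspect the same for *Arabidopsis*, where the digestion may need adjusting and cells may hold fewer spores.

Start with 1% cellulase and 0.5% pectolyase in protoplast buffer, shaking gently for 90 minutes in darkness at room temperature. We'll help you select unbroken single cells and rinse them until the drops are free of spores. Disrupt each with beads and inoculate its own pot. Then sequence the progeny and parent to at least 40×, with identical filters that retain mixed calls. Use an isolate for resistance work only if about 1% or less of its called SNPs are mixed.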